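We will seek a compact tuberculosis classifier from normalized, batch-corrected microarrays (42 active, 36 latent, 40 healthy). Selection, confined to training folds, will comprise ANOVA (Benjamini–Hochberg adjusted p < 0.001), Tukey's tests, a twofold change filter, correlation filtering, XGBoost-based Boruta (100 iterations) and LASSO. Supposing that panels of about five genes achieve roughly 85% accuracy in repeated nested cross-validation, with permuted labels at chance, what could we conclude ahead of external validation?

Because you select genes within the training folds, nested cross-validation tests the whole selection procedure on held-out samples. An accuracy of 85% corresponds to about 100 of 118 people, against 36% for always choosing the largest class, with an uncertainty of roughly seven percentage points either way.

The strict adjusted p cutoff could discard useful genes, but that would cost performance rather than inflate it. With about 40 people per group, consistent twofold changes should usually pass, and the strong, correlated expression changes of active tuberculosis provide many substitutes for any gene lost. The threshold would matter if it left too few informative candidates, which your supposed accuracy argues against. It may change which five genes are chosen without undermining the result.

Batch correction deserves a thought because it precedes selection. If it used diagnosis labels across all samples, particularly with groups unevenly spread over batches, it could introduce optimism that permuting labels afterwards would not reveal. Nothing you describe establishes that, and label-blind correction of reasonably mixed batches is very unlikely to create a gain of nearly fifty points. State how it was done.

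You could conclude that a compact expression panel carries substantial information about these three groups, and that your procedure achieves about 85% accuracy on internal validation in this population. Report the confusion matrix, since latent and healthy samples will probably account for most errors, and report how often each gene is selected, since the estimate belongs to the procedure and does not establish a uniquely best panel. That justifies locking a final model for external validation, which must establish performance on other platforms, in other populations and against illnesses that resemble tuberculosis.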